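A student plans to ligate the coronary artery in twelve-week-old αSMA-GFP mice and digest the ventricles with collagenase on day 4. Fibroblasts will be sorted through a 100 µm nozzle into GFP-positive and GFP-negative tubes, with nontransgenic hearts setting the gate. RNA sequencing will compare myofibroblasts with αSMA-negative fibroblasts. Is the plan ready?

One signal is being asked to vouch for another in every cell. Wherever coverage is partial, the exceptions get misfiled and weaken the contrast. Cells given several plasmids illustrate this, since many express one without expressing the rest.

Here, myofibroblasts without GFP would enter the control tube and mask activation genes. Nontransgenic hearts cannot expose them, because both look dark.

The plan is not ready. Although nearly 90% of green cells are genuine on day 4, the reporter misses about four in five αSMA-positive cells, probably through delayed expression. The student should fix the cells and sort on αSMA antibody, first testing RNA recovery. Alternatively, the harvest can move to day 10, when agreement exceeds 90% both ways, once a co-stained pilot confirms it.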